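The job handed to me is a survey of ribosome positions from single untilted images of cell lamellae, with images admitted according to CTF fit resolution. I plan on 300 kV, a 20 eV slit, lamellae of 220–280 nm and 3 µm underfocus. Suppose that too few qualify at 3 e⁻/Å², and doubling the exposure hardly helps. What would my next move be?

I would be looking at a limit that ignores extra counts, in a measurement taken through a substantial depth of material. Such a plateau suggests that detail is being lost before detection. A stack of nearly matching patterns adds up to something smooth at fine scales, and I can measure that smooth sum as precisely as I like without getting the detail back.

For me the patterns are Thon rings, and the mismatch probably comes from the change in defocus between the two faces of the lamella. The trap is that the scores would have improved. I could take that as progress, push on to 9 e⁻/Å², and lose another session with nearly the same images rejected.

Across about 1–9 e⁻/Å², a rising score with a stationary fitted resolution is normal for untilted lamellae. Local thickness is the better predictor of how far the fit goes, so my next move is back to the FIB.

Single images won't give me a reconstructed depth, so I will collect tilt series at a spread of positions and plot their zero-tilt fit resolution against measured thickness. I will mill to whatever that suggests for our cutoff, trying 180 nm or below at first. Since a correlation doesn't guarantee the gain, I will measure a small new batch at 3 e⁻/Å² and check that it is thinner and fits further before milling the rest.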